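DNase removes much of the glow from fixed malaria parasites stained with QUMA-1. Yet in human cells this dye is selective for four-stranded RNA, so anyone trusting its reputation would count parasite DNA as RNA. What I take from this is that selectivity holds only among the alternatives against which it was tested.

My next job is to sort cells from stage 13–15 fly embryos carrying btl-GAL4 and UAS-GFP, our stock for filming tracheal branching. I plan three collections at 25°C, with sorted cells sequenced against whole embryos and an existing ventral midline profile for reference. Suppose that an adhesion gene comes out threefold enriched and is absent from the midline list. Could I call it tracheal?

I too would be moving a label to a job it has never qualified for. A method that accepts all signal credits the intended source with whatever the others contribute. GFP is my dye, trachea my RNA, and any other green tissue my DNA. The likeness is only logical, and I have no enzyme to digest unwanted cells, so I must find them by looking. Otherwise I could assign another epithelium's gene to trachea.

The breathless (btl) enhancer is a poor sorting label in a direct reporter, which marks amnioserosa, lateral ectoderm and endoderm besides trachea and midline, and gives only about twofold trachealess enrichment. The GAL4 version is untested but suspect, so absence from the midline list settles little. I will image whole embryos at high gain at each stage, then run pilot qPCR for markers of every green tissue. If those rise as much as tracheal markers, I need another label. The adhesion gene stays a candidate until staining places it in trachea.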